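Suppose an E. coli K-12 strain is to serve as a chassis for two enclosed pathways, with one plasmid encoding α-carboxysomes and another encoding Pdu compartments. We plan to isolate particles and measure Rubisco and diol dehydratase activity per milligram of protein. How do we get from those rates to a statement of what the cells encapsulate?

A measured rate requires that the enzyme was packaged and that purification recovered it in working order. A zero can arise at either stage. In Salmonella LT2 making both compartments, recovery does produce such zeros: each standard purification yields similar-looking polyhedra, but detectable activity only from its own enzyme. It follows that each enzyme needs testing after its own compartment's procedure. The selectivity isn't established for E. coli, but one preparation could not exclude it. Therefore split the culture, perform both purifications unchanged, and measure both activities in each at equal protein.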